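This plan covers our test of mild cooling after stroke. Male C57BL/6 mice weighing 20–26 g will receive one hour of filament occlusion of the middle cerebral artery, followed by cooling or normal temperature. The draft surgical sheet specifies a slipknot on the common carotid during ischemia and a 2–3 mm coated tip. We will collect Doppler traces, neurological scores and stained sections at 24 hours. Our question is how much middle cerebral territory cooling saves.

A quick comparison of lesion volumes could credit cooling with a difference caused by vascular anatomy. Around half of these mice supply the posterior cerebral artery from the carotid without a basilar connection. The slipknot can give them hippocampal and thalamic infarcts, about doubling lesion size, and they may fall unevenly between groups.

We will therefore keep the common and internal carotids open and insert the filament through the external carotid stump. We will tie the pterygopalatine artery until reperfusion, because its collateral flow would weaken ischemia. We will use a 0.23 mm filament coated over only 1.5 mm to spare the posterior artery's origin.

If Doppler flow falls by 80% or less, we will check the filament and tie. Our edema-corrected outcome will be 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume.

Because laboratories disagree about how well this works, a pilot will come first and determine group sizes. We will examine its posterior sections directly, and any hippocampal or thalamic infarct will trigger checks of coating length and carotid patency.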